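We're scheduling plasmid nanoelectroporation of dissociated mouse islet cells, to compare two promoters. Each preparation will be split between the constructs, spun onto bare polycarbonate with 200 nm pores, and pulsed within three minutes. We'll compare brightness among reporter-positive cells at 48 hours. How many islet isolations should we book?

Variation between mice is the usual concern, but splitting each preparation already allows a paired comparison. Your numbers depend more on a seal that has to form almost instantly. Driving two surfaces together may leave gaps unless they also adhere quickly, and then little crosses between them.

If islet cells are slow to grip polycarbonate, each isolation will yield very few positives. You might put the noisy averages down to biology and keep booking animals.

That is a suspicion for primary cells. In the INS-1 line, however, surface chemistry matters greatly despite centrifugation: bare and PVP-coated membranes deliver very little, as apparently do fibronectin-coated ones. Alumina transforms delivery, probably through a tighter early seal.

Book a pilot isolation first. Compare bare membranes with ones given about 12 nm of alumina by atomic layer deposition at 90 °C, keeping your three-minute delay and including INS-1 on alumina as a control. Measure labelled plasmid immediately, then expression and absolute cell counts at 48 hours. Plan the remaining isolations from the yield of expressing cells on the better surface.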